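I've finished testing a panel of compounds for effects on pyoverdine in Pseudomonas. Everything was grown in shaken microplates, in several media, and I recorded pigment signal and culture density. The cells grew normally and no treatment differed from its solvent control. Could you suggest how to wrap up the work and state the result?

Writing "these compounds do not affect pyoverdine" would extend a finding from one vessel to all of them. Shaken wells can be oxygen-limited, and controls that already make little pigment may conceal a substantial inhibitor. Your media all share this weakness.

I would finish this way.

1. Pick one screening medium and put 10 mL in each 100 mL Erlenmeyer, shaking at about 180 rpm.
2. Include every compound you can, since flat data offer no shortlist. Use the top screened concentration that spares growth.
3. Start plates with the same inoculum, medium, solvent and temperature. Give both formats solvent controls and three or more biological replicates.
4. Harvest at equivalent growth phases, subtract compound-only blanks, and normalize to density.
5. Estimate treated/control ratios with confidence intervals separately for each vessel.

If both exclude a meaningful change, say so and name the conditions. If they conflict, present both and run dose responses where the effect appears. This precaution rests on a single strain, so your negatives may hold. You can skip it if a claim confined to microplates is enough.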